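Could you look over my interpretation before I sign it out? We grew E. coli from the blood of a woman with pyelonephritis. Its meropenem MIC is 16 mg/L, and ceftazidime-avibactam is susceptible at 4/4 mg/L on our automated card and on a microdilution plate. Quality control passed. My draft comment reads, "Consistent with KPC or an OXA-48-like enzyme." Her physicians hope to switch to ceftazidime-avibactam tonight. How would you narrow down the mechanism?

Those are reasonable candidates, as is ESBL or AmpC with porin loss, but a metallo-β-lactamase (MBL) remains possible. MBLs depend on zinc, and both the card and the plate may provide too little for a producer to show resistance. Passing quality control would not expose that.

Before tonight's switch, run a lateral flow assay or PCR for NDM, VIM and IMP alongside KPC and OXA-48. Meanwhile, add "MBL less likely, not excluded" to your comment.

If an MBL is found, call her physicians and explain that the susceptible result cannot be relied on. Whether such infections respond is unsettled.

Then find out whether the enzyme works, because a damaged gene can also give a positive PCR. Incubate 10 µg meropenem disks for four hours in broth suspensions of her isolate, with and without 5 mm EDTA (that is, 5 mmol/L), then overnight on a susceptible E. coli lawn. Inactivation without EDTA, plus a zone gain of at least 5 mm with it, indicates an active MBL. If there is no gain, sequence the gene, remembering that a coexisting serine carbapenemase can mask the effect.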